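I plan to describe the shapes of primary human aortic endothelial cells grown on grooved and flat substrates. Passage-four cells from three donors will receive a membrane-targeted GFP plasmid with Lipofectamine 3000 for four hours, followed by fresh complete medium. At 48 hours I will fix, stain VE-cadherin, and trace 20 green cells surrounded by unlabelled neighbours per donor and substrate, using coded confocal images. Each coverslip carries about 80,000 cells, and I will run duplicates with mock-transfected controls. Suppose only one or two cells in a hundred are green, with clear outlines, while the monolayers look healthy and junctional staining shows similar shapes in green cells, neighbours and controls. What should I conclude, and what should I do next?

One or two green cells in a hundred sounds poor, but it gives me roughly 800 to 1,600 per coverslip, and I need only 20 per donor and substrate. If they are scattered randomly and each has about six neighbours, around nine in ten will be surrounded by unlabelled cells. Even allowing for pairs of daughter cells and unusable edges, I should have plenty. Sparse labelling is what makes each outline attributable to one cell, so higher efficiency would offer little and might damage the monolayer.

The step I would otherwise be taking on trust is that these few cells represent the rest. Lipofection may favour dividing cells, and membrane GFP could alter spreading. However, VE-cadherin gives me an outline independent of the plasmid, and it shows similar shapes in green cells and their neighbours. The mock controls also look similar, and the monolayers are healthy, which argues against a general disturbance from expression or treatment. I cannot exclude a subtle bias, but I have no sign of one large enough to distort a description of shape.

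Faint labelling could make me trace cells too small, but the outlines are clear. Coding may not fully conceal the substrate if cells align with the grooves, although sharp boundaries leave little room for subjective tracing. My real limit is having three donors, which more green cells would not improve.

I conclude that the labelling is adequate and that the green cells are reasonably representative in shape. I will keep the transfection as it is, trace the planned cells from the coded images, and compare grooved with flat substrates within each donor, treating donors as the replicates.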